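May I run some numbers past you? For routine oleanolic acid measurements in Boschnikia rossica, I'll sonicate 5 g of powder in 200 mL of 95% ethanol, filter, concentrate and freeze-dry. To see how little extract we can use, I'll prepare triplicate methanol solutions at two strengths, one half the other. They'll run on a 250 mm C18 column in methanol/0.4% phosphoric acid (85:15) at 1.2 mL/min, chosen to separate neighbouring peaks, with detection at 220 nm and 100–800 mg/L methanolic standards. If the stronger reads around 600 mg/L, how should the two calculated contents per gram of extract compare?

The two contents per gram should agree within ordinary preparation and injection scatter, roughly a few percent. If the stronger solution reads 600 mg/L, the weaker should read about 300 mg/L.

The content is the measured concentration multiplied by the solution volume and divided by the mass of extract. Halving the mass in the same volume halves the concentration, so the factor of two cancels. Purely as an illustration, 300 mg of extract in 10 mL reading 600 mg/L gives 20 mg/g, and 150 mg reading 300 mg/L also gives 20 mg/g. Both readings sit comfortably inside your 100–800 mg/L calibration. Oleanolic acid absorbs rather weakly at 220 nm, but these concentrations should give readily integrated peaks without approaching detector saturation.

Could the rest of the crude extract change the response relative to standards in pure methanol? That would be a real concern with electrospray mass spectrometry, where compounds compete for ionisation. Here you are measuring absorbance, and by the time oleanolic acid reaches the flow cell it is in the same mobile phase whether it came from a sample or a standard. Both are injected in methanol, too. To bias the reading appreciably, something would have to elute under the peak and absorb at 220 nm, and you have chosen conditions to separate the neighbouring peaks. Any such contribution would also halve along with the extract, so it wouldn't pull the two results apart. Methanolic standards are appropriate here.

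So the weaker preparation should give you the same answer with half the extract, perhaps with slightly more scatter among the triplicates, and you can use it for routine work. At about 300 mg/L, it still leaves a threefold margin above your lowest standard for batches that contain less.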